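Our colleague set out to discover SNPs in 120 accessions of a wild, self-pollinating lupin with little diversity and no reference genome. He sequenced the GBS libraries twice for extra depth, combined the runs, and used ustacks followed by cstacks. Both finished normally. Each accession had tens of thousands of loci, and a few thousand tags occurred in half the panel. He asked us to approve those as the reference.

The merge should be repeated before approval. Such similar accessions ought to share most loci, and cstacks can shed shared tags without warning, especially when depth is high.

He should gather every accession's consensuses into one FASTQ, using unique accession-tagged names and identical high quality scores. Running ustacks on this with `-m 1 -M 1` accepts each record as a locus and allows a mismatch suitable for an inbreeder. He should keep clusters spanning at least 60 different accessions.

Those tags then need an all-against-all blastn search, with only one kept from any group at least 98% identical. Leaving both alleles in a reference divides their reads and hides the difference between them. He can then use Bowtie 2 and GATK, requiring roughly eight reads for each genotype.

A gain is not guaranteed, as the evidence is narrow and predates current software. His existing catalog provides the check: with comparable settings, almost all its shared tags should be recovered, along with many more if the merge was responsible.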